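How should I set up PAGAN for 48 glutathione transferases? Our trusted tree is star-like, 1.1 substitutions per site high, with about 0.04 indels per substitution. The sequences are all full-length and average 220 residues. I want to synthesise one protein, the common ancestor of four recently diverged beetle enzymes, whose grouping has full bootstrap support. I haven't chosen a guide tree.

One might ask whether those four really form a clade, but their support is reassuring.

The subtler issue is that supplying the truth to a heuristic can improve some outputs at the expense of others. In simulated families this divergent and gappy, PAGAN reconstructs nodes near the root less accurately when given the correct tree, for reasons still unclear. That may well happen in your run.

To mislead you, though, the damaged node would have to be one you use. Your beetle ancestor lies near the tips, where the same choice helps, and you are making nothing from the root.

Give PAGAN the trusted tree, keep the alignment untrimmed, and use that tree again for marginal reconstruction with likelihood-based indel inference.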